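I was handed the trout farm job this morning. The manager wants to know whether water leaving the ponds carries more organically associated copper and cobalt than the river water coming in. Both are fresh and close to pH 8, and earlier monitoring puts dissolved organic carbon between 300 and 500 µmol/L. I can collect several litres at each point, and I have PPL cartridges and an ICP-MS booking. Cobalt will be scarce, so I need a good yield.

My instinct is to leave the pH alone, since acid pulls complexes apart. But an intact complex is useless to me if it runs through the cartridge, and at pH 8 most ligands are charged and will do just that. At pH 2 they are protonated, and I should keep around four times the carbon.

The gain in metal equals the gain in carbon multiplied by the change in metal per carbon. For copper that is about four times a half, so I still get double. Cobalt per carbon hardly moves, so I get the whole fourfold. Chromium would go up tens of times. I will acidify, though at a mid-estuary farm I would expect no benefit for copper or nickel.

First I will filter and save subsamples for organic carbon and total dissolved metals. The rest gets trace-metal-grade HCl until it reads pH 2. I will run methanol and then 0.01 M HCl through 1 g cartridges and slowly load a litre on each, comfortably within the limit of about 1 mmol carbon per gram. Next come two cartridge volumes of 0.01 M HCl, drying under nitrogen, and elution with at least 5 mL methanol, which I will weigh for volume. I will dry an aliquot fully, take it up in 1 M nitric acid with rhodium as internal standard, and sonicate for 10–15 minutes before measuring.

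Support for those factors is narrow, and organic matter from feed could behave differently. I will extract outlet replicates at both pH values and compare yields and metal/carbon after subtracting blanks.

Recovery is extracted metal over total dissolved metal loaded, and it may be only a tenth or less. Any totals measured by chelating resin need UV digestion first, or cobalt could come out severalfold low. My report will say "extractable by PPL at pH 2", because I cannot claim the native complexes survived.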